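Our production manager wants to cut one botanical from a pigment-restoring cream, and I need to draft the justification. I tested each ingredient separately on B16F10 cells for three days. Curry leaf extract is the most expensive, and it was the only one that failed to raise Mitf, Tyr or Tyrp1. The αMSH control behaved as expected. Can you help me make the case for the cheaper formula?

Flat readings can occur when an ingredient boosts keratinocyte signals, which B16F10 cells grown alone never receive. Your control bypasses that gap, so you could be cutting something useful.

Hold the draft and find the strongest αMSH dose that has no effect by itself, starting near 0.2 nM. Retest curry leaf for 72 hours with and without it. If the pair beats that dose alone, the case for removal weakens. How commonly this happens is unknown, and neither outcome establishes how the cream performs on people.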